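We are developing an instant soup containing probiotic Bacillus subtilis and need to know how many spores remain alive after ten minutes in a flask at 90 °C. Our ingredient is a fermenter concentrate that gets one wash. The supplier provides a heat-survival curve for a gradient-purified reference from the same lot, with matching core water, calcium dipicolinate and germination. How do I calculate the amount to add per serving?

Most people would start from the supplier's curve, but it may understate survival. Lightly washed spores tolerate wet heat better than purified ones despite matching on those three tests. The gap is greatest for plate-grown spores, so yours may be smaller, and the evidence comes mainly from dense suspensions in water.

Check by heating your actual concentrate in the soup, at its working dose, for ten minutes at 90 °C. Count viable spores before and after, using at least two lots. Divide the desired live dose by the surviving fraction, and retest if the supplier changes its washing.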